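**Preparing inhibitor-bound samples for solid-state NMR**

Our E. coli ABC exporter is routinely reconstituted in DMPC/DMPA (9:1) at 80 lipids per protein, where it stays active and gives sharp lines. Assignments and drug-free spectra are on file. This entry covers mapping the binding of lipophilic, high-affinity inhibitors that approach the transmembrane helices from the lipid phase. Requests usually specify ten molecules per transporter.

1. **Prepare a parallel batch in POPE/POPG (4:1), also at 80:1.** This matters most. Ten equivalents may do almost nothing in our routine lipids, where the required dose can be around thirtyfold higher. That estimate rests on little evidence, so test each compound.

2. **Measure ATPase activity in both from 1 to at least 300 equivalents.** Stopping at 100 could miss the response. Use one hour of room-temperature preincubation and separate solvent controls so the curves are comparable.

3. **Calculate maximum membrane loading as R/(R + 80), with R inhibitors per protein.** At 300 it reaches 79%, which risks aggregation and bilayer disruption.

4. **If potency differs, examine penetration, the suspected cause.** Record proton magic-angle-spinning NOESY spectra (50–400 ms mixing) of protein-free vesicles in heavy water, with one drug per five lipids. Weaker drug–chain cross peaks suggest poorer entry, although mobility also contributes.

5. **Use the lipids that permit low-dose inhibition, at the verified dose.** Confirm basal activity and the spectral fingerprint, and record a fresh drug-free reference, because lipids alone can move peaks.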